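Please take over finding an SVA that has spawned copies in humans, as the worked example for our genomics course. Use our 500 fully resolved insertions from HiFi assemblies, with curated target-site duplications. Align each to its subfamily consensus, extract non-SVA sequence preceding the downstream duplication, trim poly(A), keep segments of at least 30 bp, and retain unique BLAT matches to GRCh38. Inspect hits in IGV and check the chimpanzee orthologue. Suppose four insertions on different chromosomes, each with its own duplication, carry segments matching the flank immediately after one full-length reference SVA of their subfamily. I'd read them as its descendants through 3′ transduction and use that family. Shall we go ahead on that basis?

Transduction tracing was worked out largely on L1, so let's see what it needs from an SVA. Transcription must sometimes run past the element's own polyadenylation signal, and the longer RNA must be copied into a new site. SVAs do read through, and although they borrow L1's machinery, the product has the same layout: element, captured flank, poly(A), downstream duplication. They can also carry 5′ transductions, but missing those only costs us other families.

Could we be mistaking poorly aligned SVA for captured sequence? The VNTR and hexamer vary enough to align badly to a consensus, but their fragments should not map uniquely to the flank beside one reference element. Could these be segmental duplications or one event counted repeatedly? Four chromosomes and four separate target-site duplications, in fully resolved insertions, argue strongly for separate retrotransposition events.

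The more interesting risk is that our reference SVA is a sibling, carrying a tag inherited from somewhere else. In that case, we would expect the tag to match both that copy and its original locus, failing the uniqueness filter. It would also sit inside the reference element's own duplication and be missing from the chimpanzee site, which the planned inspection should reveal. An unseen source at exactly the same flank is possible, but a full-length element of the right subfamily already there is a much simpler explanation.

Finally, a tagged daughter could have produced some of the four. They would still descend from the reference locus, and we aren't claiming that each is a direct copy or that the reference allele remains active today.

I would go ahead as planned. If that pattern appears, the risk of a wrong assignment looks small, and I am fairly confident in teaching these four as descendants of that locus through 3′ transduction.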